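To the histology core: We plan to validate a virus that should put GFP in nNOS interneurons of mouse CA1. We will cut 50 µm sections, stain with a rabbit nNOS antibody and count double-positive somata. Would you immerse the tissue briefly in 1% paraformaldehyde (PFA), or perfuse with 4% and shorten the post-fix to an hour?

Your count depends on a probe reaching one site on a protein that has already been chemically treated. A covered site gives no signal, however much protein is there. Purification has a similar problem: some soluble tagged proteins run straight through the column meant to catch them, possibly because the tag is hidden.

Here, crosslinking probably conceals the antibody's site. With 4% PFA you could miss about half the somata that would otherwise stain, and reject a good virus as leaky.

Take your first option, lowering the concentration as well as the time, because a shorter 4% post-fix cannot be relied on to recover the signal. Use 1% PFA in 0.1 M phosphate buffer, pH 7.4, with no 4% at any stage. The duration isn't established, so try one, two and four hours at 4°C, keeping the shortest that preserves structure and GFP throughout. Pyramidal cells will stain too, so don't use them as negative controls. Report the percentage as a minimum, since some neurons stain only in their processes.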